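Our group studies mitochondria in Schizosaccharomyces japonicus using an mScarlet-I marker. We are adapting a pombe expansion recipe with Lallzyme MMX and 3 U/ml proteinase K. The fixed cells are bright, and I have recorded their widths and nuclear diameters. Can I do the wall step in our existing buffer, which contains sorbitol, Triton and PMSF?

Remake the buffer without PMSF or Triton. In pombe, such light proteinase K treatment seems to depend on extra proteolysis from Lallzyme, so inhibited cells swell poorly or irregularly. Excluding early detergent protects mScarlet-I while leaving that help intact. Protect it further with 0.05% fresh glutathione at gelation, and make sure your 3 U/ml is measured activity. This is one laboratory's qualitative finding and may not transfer to japonicus. Titrate proteinase K to the lowest dose that enlarges both of your recorded dimensions evenly, about fivefold.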